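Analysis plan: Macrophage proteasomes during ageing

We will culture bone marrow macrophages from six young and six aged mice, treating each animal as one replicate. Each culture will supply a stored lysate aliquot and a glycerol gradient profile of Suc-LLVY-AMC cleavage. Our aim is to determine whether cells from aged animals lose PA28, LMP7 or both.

Each profile arises as proteasomes sediment through glycerol and then release fluorescent AMC from the substrate. Several kinds of particle contribute, so the peak does not identify their components. Loss of PA28α/β can leave it almost unaltered, possibly because 19S-capped particles dominate, although that is untested. Loss of LMP7 brings in standard β5, with conflicting reports of decreased, preserved or increased cleavage and no known reason for the conflict. Our primary outcomes will therefore come from blots.

1. We will first take replicate wild-type, PA28-knockout and LMP7-knockout cultures through steps 2–4. Findings differ across laboratories and the PA28 evidence is limited, so these expectations need a local test. Control separation and scatter will determine any activity threshold and its direction.

2. Cells will be freeze-thawed in low-salt buffer with 2 mM ATP, about 1 mM MgCl2 and 10% glycerol. After reserving lysate, we will spin equal protein amounts through 20–40% glycerol containing ATP and magnesium at 280,000 g for 20 hours.

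3. Fractions will receive about 100 μM substrate for 30 minutes at 37°C. Controls will define the peak, expected near 31–33% glycerol. Relative activity will equal the sample's summed peak divided by the wild-type sum.

4. Every reserved lysate will be blotted for PA28β and LMP7, whatever its activity, and we will compare the age groups at equal loading.

5. Low PA28β with a near-normal peak will count as PA28 depletion. LMP7 depletion will be assigned from its band alone. A clear decline in both PA28β and activity will suggest an additional defect.

6. Because inhibition or fewer cores can also reduce cleavage, shortlisted samples will receive core α-subunit blots. Native gels probed for α4, Rpt6 and PA28β will assess assembly.

Our report will note that lysate PA28β can miss selective PA28α loss or failed docking, and that partial depletion with age may not resemble a knockout.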